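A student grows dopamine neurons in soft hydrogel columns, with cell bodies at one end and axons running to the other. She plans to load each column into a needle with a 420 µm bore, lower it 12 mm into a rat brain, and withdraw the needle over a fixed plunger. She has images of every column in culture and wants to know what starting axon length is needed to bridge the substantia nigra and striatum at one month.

**1. Why might starting length mislead her?**

Brain tissue can enter even this narrow bore during descent and crush the axons lengthwise. The fixed plunger protects only their release. Loading flush with the tip leaves the graft squeezed between tissue and plunger.

**2. How should she implant the columns?**

She should heat-seal closely fitting polymer tubing, trim the seal to 0.5 mm, and cut it three times parallel to the tubing. In gel, it must survive insertion yet tear with a gentle pull. She slides a sterile sheath over the loaded needle, opens the dura, and descends fully. With the needle clamped, she pulls the sheath up to break the seal, then withdraws both over the stationary plunger. The cost is a wider track.

**3. What must she confirm before comparing lengths?**

Support is limited and qualitative, so she should check a few brains immediately after implantation. Labelled, cleared 2 mm slabs should show distinct cell body zones and full-length axons matching her culture images. Only then can later shortening be attributed to events after delivery.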